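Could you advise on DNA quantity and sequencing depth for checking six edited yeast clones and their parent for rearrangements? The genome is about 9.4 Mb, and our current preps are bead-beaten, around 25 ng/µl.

I'd use Nanopore sequencing at about 50× per strain, with fresh preps, because bead-beaten DNA is usually too sheared to span repeats and rearrangements.

1. Extract by Zymolyase spheroplasting and gentle lysis, with RNase and no vortexing. Aim for 1 to 2 µg each at around 50 ng/µl by Qubit, with fragments mostly above 20 kb.

2. Collect about 500 Mb per strain, or 3.5 Gb altogether. All seven fit barcoded on one MinION flow cell.

3. Assemble each genome and map reads against the parent, checking breakpoints, coverage changes and plasmid insertions.

If you can't re-extract, your current preps should suit 150 bp paired-end Illumina at 50×, typically needing 100 to 500 ng. That detects small mutations and copy number changes well, but can miss rearrangements between repeats.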